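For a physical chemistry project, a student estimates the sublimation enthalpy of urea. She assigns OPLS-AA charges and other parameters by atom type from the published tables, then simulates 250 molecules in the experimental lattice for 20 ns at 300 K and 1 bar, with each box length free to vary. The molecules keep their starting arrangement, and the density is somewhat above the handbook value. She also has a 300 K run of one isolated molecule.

The charges were taken from the tables by atom type, and that determines how to read this case.

**Question 1. Is there reason to doubt that she is simulating the force field she intended?**

No. That doubt arises when a topology labeled OPLS-AA comes from LigParGen, which calculates fresh charges and so effectively supplies another force field. For urea, those much stronger charges are the probable reason the crystal turns into a dense amorphous solid at room temperature, a failure that neither minimized cell lengths nor cohesive energy reliably reveals. Her parameters never passed through that calculation. Tabulated OPLS-AA is expected to retain urea's experimental packing, and her molecules have stayed in place during dynamics. She needs no replacement charges or additional control model.

**Question 2. Should the high density stop her?**

It should not. Common fixed-charge models tend to make crystalline urea too dense, often by a tenth or somewhat more, even when they preserve its packing. With the lattice intact, this is an ordinary model error. She should report the deviation and continue with the energy calculation.

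**Question 3. How does she obtain her estimate?**

She follows the standard route. First, she discards the equilibration period of each run and averages the potential energy over the remainder. Second, she calculates the cohesive energy as E(crystal)/250 − E(isolated molecule), which should be negative. Third, she takes its magnitude and adds RT, about 2.5 kJ/mol at 300 K, to obtain the sublimation enthalpy for an ideal vapor. Fourth, she estimates the statistical uncertainty from block averages of both runs. Finally, she compares her answer with the experimental range of roughly 90–100 kJ/mol.

Because the energy belongs to an ordered crystal, she can take that comparison at face value and report it as the tabulated OPLS-AA estimate.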